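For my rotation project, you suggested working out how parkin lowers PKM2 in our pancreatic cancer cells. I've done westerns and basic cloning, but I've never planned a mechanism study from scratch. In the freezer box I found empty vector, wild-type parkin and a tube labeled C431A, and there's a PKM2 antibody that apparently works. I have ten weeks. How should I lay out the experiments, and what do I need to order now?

Start by establishing whether parkin lowers PKM2 production or speeds its removal, since it is both a ligase and a transcriptional repressor. C431A should be catalytically dead but may lose repression too, so it cannot separate the two.

Order qPCR reagents, primers for PKM2 (exon 10), PKM1 (exon 9) and two reference genes, parkin and ubiquitin antibodies, transfection reagent, cycloheximide, MG132 and bafilomycin A1. Add primers to put an N-terminal nuclear export signal (NES) on wild-type parkin. Sequence all three plasmids now, and check that your antibody distinguishes PKM2 from PKM1.

In weeks 1 to 3, transfect the three constructs and collect protein and RNA at 48 and 72 hours, in three independent experiments. Confirm the drop and equal parkin expression. Include a GFP well, because poor transfection can hide the effect.

Let that decide weeks 4 to 8. If mRNA falls, examine transcription with intronic primers and splicing through the PKM1 to PKM2 ratio. Also try NES-parkin, which moves the intact ligase away from DNA. Validate it in your transfections by confirming export and matching wild-type expression to it. Recovery of both mRNA and protein supports repression, while recovery of mRNA alone suggests degradation too.

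If mRNA holds with wild type, try a chase with 50 µg/mL cycloheximide, and separate six-hour rescues with 10 µM MG132 or 100 nM bafilomycin. PKM2 is usually long-lived, so flat results are inconclusive and call for metabolic labeling. Faster decay would justify a denaturing ubiquitination assay.

Keep the last two weeks for repeats and writing. If the drop hasn't reproduced by week 3, come and see me about measuring pyruvate kinase activity, since parkin may inhibit PKM2 without destabilizing it.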